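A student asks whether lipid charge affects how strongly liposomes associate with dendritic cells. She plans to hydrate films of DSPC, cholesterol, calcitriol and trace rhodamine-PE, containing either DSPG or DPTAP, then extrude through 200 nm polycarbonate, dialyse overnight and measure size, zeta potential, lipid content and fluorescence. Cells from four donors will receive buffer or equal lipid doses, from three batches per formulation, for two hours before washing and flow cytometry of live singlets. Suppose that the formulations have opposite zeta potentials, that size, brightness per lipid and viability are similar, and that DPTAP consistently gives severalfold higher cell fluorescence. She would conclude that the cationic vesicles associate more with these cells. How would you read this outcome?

If this conclusion turned out to be wrong despite such tidy characterisation, I would look first at the two hours in culture, which none of the vesicle measurements covers. Could rhodamine reach the cells without the liposomes? The dye is attached to a phospholipid with two acyl chains, which leaves a DSPC and cholesterol bilayer slowly, so transfer seems unlikely to produce a severalfold gap. Similar brightness per lipid also argues against unequal labelling, and a trace label leaves little room for dequenching inside cells.

Next I wonder about aggregation. Cationic vesicles can adsorb proteins from the medium, cluster and settle onto cells, even if they were the right size after dialysis. That could contribute, but it would be a consequence of their surface chemistry and one route to greater association. Free clumps would mislead her if they were counted as cells, but gating on live singlets should exclude most of them. Similar viability also makes sticky, dying cells a poor explanation.

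Calcitriol might be retained differently by the two bilayers, and it does alter dendritic cells. However, those effects depend mainly on transcription, so I doubt they could change binding severalfold within two hours. Finally, washing will leave some vesicles on the cell surface, where cytometry cannot distinguish them from internalised ones. That would undermine a claim about uptake, but she claims association, which includes both.

I would read the outcome as she does and go ahead as planned. With equal lipid doses, comparable brightness and agreement across batches and donors, I am fairly confident that the cationic DPTAP vesicles associate more with these cells under these conditions, and the risk of an artefact explaining the difference seems low.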